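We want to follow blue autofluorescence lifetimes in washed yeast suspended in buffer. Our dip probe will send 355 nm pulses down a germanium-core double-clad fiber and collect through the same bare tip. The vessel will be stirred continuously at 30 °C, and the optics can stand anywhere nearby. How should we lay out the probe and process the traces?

Settling cells would be most people's first concern, but stirring covers that. I would look instead at what else your pulses illuminate, because any material responding at your wavelength gets folded into the answer. In assays of S-nitrosoglutathione breakdown, late products absorb where the reactant did and make it seem to linger. For you, the fiber's own fluorescence is the likely intruder, and it would make the yeast lifetimes look too short.

Tissue probes suggest a way out. When light is launched into the cladding, the fiber flashes mainly at its input, and the sample's emission arrives a round trip later. Launch that way and start with at least 1.6 m, for about 16 ns of delay. Yeast may be dim enough for residual glow to matter, so test cell-free buffer. If it reaches baseline before the yeast pulse, gate from there and analyse that pulse alone. Otherwise, lengthen the fiber or subtract the buffer trace.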